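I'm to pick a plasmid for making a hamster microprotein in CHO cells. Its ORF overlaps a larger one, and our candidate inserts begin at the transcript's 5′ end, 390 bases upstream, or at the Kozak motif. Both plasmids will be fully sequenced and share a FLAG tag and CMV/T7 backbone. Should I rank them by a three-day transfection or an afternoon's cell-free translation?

A cloning frameshift is the obvious worry with overlapping ORFs, but full sequencing excludes it.

What gives me pause is using a stand-in assay to compare different amounts of natural context. Context that helps in one environment can hinder in another. The extract might favour my short insert and lead me to abandon the only plasmid that works in cells.

There is limited, unexplained human precedent: ribosomes can pass over an internal ORF left with only its Kozak motif, and the native leader can rescue it despite upstream AUGs. That edge can be plain with DNA, slimmer with transfected mRNA and reversed in extracts. I can only suspect it in hamster cells.

I'll take the three days and transfect both plasmids, adding a long version with its upstream AUGs mutated, which may beat both. I'll compare protein and mRNA, confirm the winner with a start-codon mutant, and use cell-free product only as a size marker.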